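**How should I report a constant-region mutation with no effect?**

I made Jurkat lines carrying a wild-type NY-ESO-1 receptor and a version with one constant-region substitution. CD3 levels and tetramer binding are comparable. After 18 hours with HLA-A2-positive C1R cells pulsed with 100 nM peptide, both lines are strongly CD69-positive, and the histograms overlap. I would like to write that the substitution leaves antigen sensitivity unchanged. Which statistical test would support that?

No test can support that claim from these samples. They show that both receptors eventually respond. Eighteen hours gives an impaired receptor time to reach the CD69 plateau, so your mutant could need around ten times more peptide early on and still produce those histograms.

**Rerun it with a 4-hour coculture.** Use triplicate wells of 100,000 Jurkat cells and 50,000 C1R cells, ideally across a peptide titration. Alongside them, run vehicle, receptor-negative and plate-bound anti-CD3 controls for the same 4 hours. Unequal anti-CD3 responses would suggest that the lines differ in general signalling capacity.

Measure CD69 intensity and percentage positive among live, CD20-negative cells. For a matched response below the plateau, calculate:

Fold loss of sensitivity = mutant dose ÷ wild-type dose.

A single dose can rank the lines but cannot supply that number.

Treat 4 hours as a starting point, since it has not been widely tested. Sampling at 2, 4, 6 and 20 hours will show when your wild type is still rising. If the overlap persists, check an earlier time or CD3ζ phosphorylation before writing "unchanged".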